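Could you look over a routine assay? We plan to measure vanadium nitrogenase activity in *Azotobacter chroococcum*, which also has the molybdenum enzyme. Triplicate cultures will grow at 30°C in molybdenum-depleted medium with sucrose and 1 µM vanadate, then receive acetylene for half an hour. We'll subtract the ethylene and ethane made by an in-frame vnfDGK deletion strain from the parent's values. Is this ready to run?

Your subtraction treats the loss of one protein as the loss of a reaction. Where a related protein survives, it may do the same work, and real product gets written off as background. Human cells lacking the chaperone COSMC, for instance, can still stain faintly for a sugar structure thought to require it, probably because its relative COSMC2 stands in.

Your candidate relative is NifDK, the molybdenum enzyme's catalytic protein, in a cell that retains the genes for making vanadium cofactor. If it contributes, you will underestimate the vanadium enzyme.

In *A. vinelandii* under these conditions, a mutant lacking both alternative nitrogenases can make as much ethylene as its parent, with the same 0.6% ethane. It accumulates NifDK, plausibly carrying vanadium cofactor, so ethane doesn't identify the protein. In your species this is only a suspicion, but run a pilot first. Passage both strains at least three times with ammonium and no added molybdenum, wash, derepress, and compare them with cell-free blanks, making sure that 0.3% ethane would be visible. If the mutant matches the blanks, proceed. Otherwise, subtract only the blanks, verify the deletion, measure cellular molybdenum and blot for NifDK, VnfK and VnfG.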